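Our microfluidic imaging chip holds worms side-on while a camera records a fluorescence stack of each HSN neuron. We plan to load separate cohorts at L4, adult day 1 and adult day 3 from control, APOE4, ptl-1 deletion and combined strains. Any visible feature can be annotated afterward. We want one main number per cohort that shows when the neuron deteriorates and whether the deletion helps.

Each image reflects development, later damage, direct genotype effects and distortion by internal larvae. A useful number must isolate the damage.

Discarding bagged animals would remove severe cases along with the distortion. Therefore, sterilize every adult cohort with FUdR from mid-to-late L4.

Deleting ptl-1 makes somas look bigger and fainter without raising bagging, which disqualifies those features. The proximal axon, which egg laying requires, remains. It normally heads ventrally, either immediately or after an anterior segment. Define p as the number with extra 90° turns, atypical 45° stretches or anterior hooks, divided by the number scored.

Guidance errors would already contribute at L4, so p(day 3) − p(L4) estimates what adulthood adds. Expect p to start low and climb with APOE4, less so with the deletion. Excluding crooked axons as miswired would erase that signal. Compare genotypes at each age by chi-squared test, using 80–100 animals apiece.

Blebbing, beading and loss occur inconsistently, so they need a separate blind fraction, with loss verified without fluorescence.

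The link to function is population-level and from one laboratory. Check both fractions against bagging in unsterilized siblings.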